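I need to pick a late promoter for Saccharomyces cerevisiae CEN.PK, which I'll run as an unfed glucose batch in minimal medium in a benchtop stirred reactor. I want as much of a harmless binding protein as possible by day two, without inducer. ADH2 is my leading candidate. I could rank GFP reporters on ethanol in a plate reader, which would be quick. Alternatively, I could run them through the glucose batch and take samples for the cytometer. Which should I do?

I need the second option, because my cells will reach ethanol by exhausting glucose. In CEN.PK in minimal medium, ADH2 shines on fresh ethanol but gives something like a thirtieth of that signal after the diauxic shift. The plate could hand me a convincing winner that does very little in my batch. I don't know the reason for the gap, but I can choose without it.

I'll put SSA1 and HXT7 ahead of ADH2, since both climb after the shift, and include a strain without GFP for background. Each sample needs glucose and ethanol measurements as well as fluorescence. The familiar peaks, near 48 hours for SSA1 and a modest one near 24 for HXT7, apply to shake flasks, so I'll let my reactor samples set the timing. If I move to a one-day harvest, I'll test both.

ADH2 would stay if it proved strong here or if I needed silence on glucose, but I can tolerate SSA1's early expression. I'll book the reactor, start with SSA1, and confirm with the binding protein.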